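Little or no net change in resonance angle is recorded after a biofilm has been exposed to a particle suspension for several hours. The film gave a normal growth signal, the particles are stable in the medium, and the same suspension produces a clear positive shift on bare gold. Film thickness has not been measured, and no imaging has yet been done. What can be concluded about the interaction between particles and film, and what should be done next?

Very little can be concluded yet, except that the refractive index next to the gold has not changed overall. SPR senses only the first few hundred nanometres, less than one bacterial cell's thickness, whereas a biofilm may be tens of micrometres deep. The growth signal shows that the base is colonised, and the bare gold control shows that particles are detectable when they accumulate there.

The particles may have arrived while the film loosened or swelled, which lowers the angle and can mask penetration for many hours. Alternatively, they never reached that zone, either because they were caught in the upper film or because they did not stick at all. They could also be diffusing through without binding, at a concentration too low to register.

First, plot reflectivity at the dip minimum over time from the full angular scans, against a control given only the suspending medium. Particles absorbing or scattering near the gold make the dip shallower, so a sustained rise suggests penetration even when the angle stays put or falls. It is not proof, since film restructuring can also raise it, and weakly scattering particles may leave it flat. If possible, continue exposure for 24 to 48 hours and look for a late rise in angle.

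Then take a confocal z-stack of an exposed, hydrated film beside an unexposed one, ideally on the sensors themselves. Stain the biomass, and locate the particles by reflectance or a fluorescent label checked for dye leakage. This gives both thickness and particle depth. Particles confined to the top indicate trapping, while particles at the base suggest cancellation or too few to detect. Their absence suggests exclusion or weak binding. Image before and after a gentle rinse, since rinsing removes freely diffusing particles.

If confocal is unavailable, measure the particles retained in a rinsed film, by ICP-MS if their composition allows. Then repeat the SPR with younger, thinner films, checking coverage because bare patches will bind particles directly. A response that fades as continuous films get thicker supports limited penetration. Until then, report the result as no net angle shift over this exposure time, with penetration undetermined.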